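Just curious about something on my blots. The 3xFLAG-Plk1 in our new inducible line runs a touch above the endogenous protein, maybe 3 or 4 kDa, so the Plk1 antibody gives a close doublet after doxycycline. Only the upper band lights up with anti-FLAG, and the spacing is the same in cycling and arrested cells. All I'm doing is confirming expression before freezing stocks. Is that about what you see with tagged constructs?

Yes, that's just what you'd expect. The 3xFLAG tag adds about 3 kDa, a little more with a linker, and its acidic residues can slow migration slightly further. On a protein of about 68 kDa, that gives a close doublet. An upper band that appears with doxycycline and reacts with both antibodies is the confirmation you need, so go ahead and freeze your stocks.

The doublet is handy, too, because the Plk1 antibody shows you tagged and endogenous levels in the same lane. Save an unsaturated exposure with the doxycycline dose, induction time and passage number, and you'll have a reference when you thaw a vial.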